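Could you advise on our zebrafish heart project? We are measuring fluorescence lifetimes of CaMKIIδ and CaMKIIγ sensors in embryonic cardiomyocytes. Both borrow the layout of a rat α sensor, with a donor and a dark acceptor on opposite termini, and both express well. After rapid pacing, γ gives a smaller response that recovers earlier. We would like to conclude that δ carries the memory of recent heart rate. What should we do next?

Find out first whether both sensors form holoenzymes. Success with rat α guarantees neither fish construct. Because lasting activity requires subunits to phosphorylate their neighbours, a tag that impedes assembly could produce your small, brief γ response.

1. Express each sensor and its singly tagged fish counterpart separately in HEK293 cells for two days. Sonicate in buffered saline and ultracentrifuge.
2. Separate the supernatants on Superose 6, exciting GFP at 475 nm and detecting at 507 nm. Compare the area near the reference peak with that of later peaks, and rule out cleavage by denaturing gel.
3. Cross-check diffusion by fluorescence correlation spectroscopy, alongside a monomeric control.
4. Pace hearts expressing mutant sensors. Loss of calmodulin binding should eliminate responses, and loss of autophosphorylation should shorten them.
5. If small species are abundant, move the tags or alter the linkers, then repeat sizing and pacing.

Lysate is only indirect evidence about the heart, where native subunits might partly rescue assembly. Your interpretation becomes credible if the gap persists between assembled, calibrated sensors.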